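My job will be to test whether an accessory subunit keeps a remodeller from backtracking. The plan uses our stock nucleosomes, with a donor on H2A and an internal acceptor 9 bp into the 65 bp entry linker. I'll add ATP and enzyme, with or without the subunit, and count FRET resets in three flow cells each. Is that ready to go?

Everything rests on one labelled substrate, and its label is headed for a surface where molecules must fit together. An appendage there can change the response to whatever else I alter. In mouse clock tissue, extra CRY1 slows the rhythm less when its partner PER2 is fused to luciferase, possibly because the fusion affects their interaction.

My acceptor could resist entry into the core and make DNA slip back. A subunit that merely helped it through would then look like a natural brake on backtracking. The steric explanation is unproven and other labs' findings are mixed, but I should check.

So I'll first run native sliding gels on stock, unlabelled and exit-labelled nucleosomes, with and without the subunit. If the stock shifts less completely, I'll treat its resets as possibly dye-induced and use the exit label, keeping the long entry linker. Both enzyme forms also need no-ATP and non-hydrolysable analogue recordings, because binding alone can give half the rise and reset equally often.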